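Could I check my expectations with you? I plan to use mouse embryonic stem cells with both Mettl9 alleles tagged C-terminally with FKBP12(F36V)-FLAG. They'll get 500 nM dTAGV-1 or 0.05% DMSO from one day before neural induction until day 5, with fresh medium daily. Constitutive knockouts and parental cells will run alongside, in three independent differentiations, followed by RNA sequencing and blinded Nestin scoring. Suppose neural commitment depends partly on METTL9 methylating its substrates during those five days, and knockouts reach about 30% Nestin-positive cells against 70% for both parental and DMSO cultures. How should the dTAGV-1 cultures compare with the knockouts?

The comparison depends on how quickly and completely methylation disappears, which can differ greatly from the loss of METTL9 itself. At 500 nM with daily replacement, dTAGV-1 is unlikely to run out, and an accessible tagged protein usually falls within hours. The normal DMSO cultures also suggest that the tag leaves enough function intact.

The main difficulty is that degradation leaves a steady remnant, often roughly a few percent to a tenth of the starting protein, because synthesis continues. That remnant is a catalyst, and histidine methylation has no established eraser, so it only needs to keep pace with newly made substrate. For illustration, if normal METTL9 methylates a substrate with a half-time of 30 minutes, 5% of the enzyme would take about ten hours. Against substrate replacement with a half-time of 15 hours, that still maintains about 60% methylation, compared with nearly 100% normally and zero in the knockout. Those rates are assumptions, but they show how a nearly blank blot can coexist with substantial activity. Getting below 10% methylation in this example would require more than 99.5% depletion.

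Existing marks add a delay. With doubling every 12–16 hours, one day of pretreatment leaves up to roughly a quarter to a third of the original methylation at induction, even with instant, complete enzyme loss. Further growth should dilute most of this over the next few days, so it matters mainly for early commitment, whereas residual enzyme acts throughout.

I would expect the dTAGV-1 cultures to be clearly milder than the knockouts, probably nearer 70% than 30% Nestin-positive, with fewer and smaller expression changes. They could even resemble the controls, and that would not argue against a need for methylation. Measure substrate 1-methylhistidine by mass spectrometry at induction and day 5 against the knockouts. Longer pretreatment will clear inherited marks but not residual activity, so test catalysis directly by rescuing knockouts with wild-type versus inactive METTL9.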